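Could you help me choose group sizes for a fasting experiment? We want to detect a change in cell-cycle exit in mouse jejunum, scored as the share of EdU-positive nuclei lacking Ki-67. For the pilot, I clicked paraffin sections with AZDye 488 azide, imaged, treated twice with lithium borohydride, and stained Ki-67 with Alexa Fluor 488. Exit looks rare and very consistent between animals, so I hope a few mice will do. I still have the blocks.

Please remeasure the pilot before calculating anything from it. Your Ki-67 images very likely contain EdU fluorescence, because clicked AZDye 488 outlasts repeated borohydride even though green antibody conjugates bleach. That would make exit look rare and uniform in any animals, distorting both the baseline and the variance you need.

1. Cut adjacent sections and pair green EdU with far-red Ki-67. Alternatively, image green Ki-67, bleach it, verify its loss, and click afterward. Bleaching first leaves the click working.

2. Run one more section through your original procedure without the Ki-67 antibody. Any EdU nuclei scored as Ki-67-positive there are false calls. This is worth doing because the evidence for carryover is qualitative and its size is unmeasured.

3. From the new staining, calculate each mouse's Ki-67-negative share of EdU nuclei, then the standard deviation, s, across mice.

4. For 80% power at a two-sided 5% level, start with about 16 × s² / d² mice per group, where d is the smallest difference you care about. Refine that with a t-based calculation if the groups come out small.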